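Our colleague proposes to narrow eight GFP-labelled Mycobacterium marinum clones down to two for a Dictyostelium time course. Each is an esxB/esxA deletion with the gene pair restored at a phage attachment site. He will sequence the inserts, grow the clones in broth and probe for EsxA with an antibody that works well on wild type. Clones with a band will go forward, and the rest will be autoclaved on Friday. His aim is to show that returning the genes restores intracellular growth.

The Friday disposal is the step to change. An integrated complement can reach roughly wild-type growth in Dictyostelium even though a good antibody finds no EsxA in its broth cultures. His screen could therefore destroy the control he needs. There is too little evidence to predict how many bandless clones will rescue, so he has to find out by infection.

He should keep every clone with the right genotype, a correct insert and normal broth growth. The western is still worth running, on both lysate and filtrate, for EsxB as well as EsxA, with wild-type and deletion lanes. He should include long exposures, remembering that faint lysate EsxB speaks only indirectly for its partner.

The deciding experiment puts the clones, wild type and the deletion parent into amoebae on the same day, with starting loads checked for similarity. Free bacteria would add to the GFP signal, so he should wash the cells and include streptomycin at 5 µg/mL and penicillin at 5 U/mL. He can then read fluorescence at 25°C for 72 hours and compare fold increases over independent runs.

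For a clone that lags or tracks the mutant, weak expression is still a candidate explanation. He should look again at the construct and run thin-layer chromatography for the envelope lipid PDIM. A hemolysis test would miss PDIM loss, which leaves hemolysis about normal while giving intermediate growth in amoebae. With both checks clear, he should move to another clone or construct.

His write-up should give expression and rescue as separate findings, and any statement about normal secretion or membrane damage will need a direct assay.

I would approve the plan on these terms: he keeps all correct clones through the infections and chooses from those that reliably outgrow the parent and come close to wild type.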